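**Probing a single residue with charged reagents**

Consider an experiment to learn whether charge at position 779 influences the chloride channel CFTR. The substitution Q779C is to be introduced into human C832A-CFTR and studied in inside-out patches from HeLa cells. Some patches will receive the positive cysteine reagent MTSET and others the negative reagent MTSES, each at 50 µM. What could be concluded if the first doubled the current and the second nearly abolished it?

Neither result would yet implicate residue 779. In this preparation, C832A-CFTR shows the same pattern without an added cysteine: MTSET multiplies its current by two to three, and MTSES causes deep, irreversible inhibition.

Laboratories obtain differing results, so begin by measuring your own parent construct against vehicle. Match concentration, exposure, phosphorylation state and washout between parent and mutant, then compare their ratios of current after treatment to current before. Where the parent is strongly inhibited, change the reagent or background. Credit the residue only with a response that clearly departs from the parent's.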